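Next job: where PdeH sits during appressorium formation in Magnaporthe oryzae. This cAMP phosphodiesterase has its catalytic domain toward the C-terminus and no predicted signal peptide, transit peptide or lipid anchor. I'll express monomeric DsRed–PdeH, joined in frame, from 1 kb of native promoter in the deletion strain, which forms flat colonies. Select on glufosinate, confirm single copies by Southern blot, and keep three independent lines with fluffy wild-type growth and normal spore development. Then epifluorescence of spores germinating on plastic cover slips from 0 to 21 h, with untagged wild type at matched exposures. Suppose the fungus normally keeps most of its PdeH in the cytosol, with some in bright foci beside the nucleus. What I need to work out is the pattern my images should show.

Your tag is the first thing that could disturb the protein, either by disabling it or by masking an address. However, it sits away from the catalytic domain, and there is no predicted targeting signal to block. More persuasively, restoring fluffy growth and normal spores to the deletion strain shows that the fusion works. Monomeric DsRed, expressed from a single copy with the native promoter, is also unlikely to create aggregates, and glufosinate selection is over before the spores germinate.

The other concern is background. Plastic cover slips and fungal walls can fluoresce, while appressorial melanin absorbs some light. Since monomeric DsRed is fairly dim, this could reduce contrast for the diffuse pool, especially late on. It would not readily create or erase bright foci beside the nucleus, and your untagged strain at matched exposures shows how much signal to discount.

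Expect modest, diffuse red fluorescence through the cytosol of spores, germ tubes and developing appressoria, with darker vacuoles and brighter puncta beside the nuclei, consistently across the three lines. By 21 h, the signal should lie mainly in the appressorium as the spore empties. The foci will catch your eye, although the diffuse pool holds most of the protein.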